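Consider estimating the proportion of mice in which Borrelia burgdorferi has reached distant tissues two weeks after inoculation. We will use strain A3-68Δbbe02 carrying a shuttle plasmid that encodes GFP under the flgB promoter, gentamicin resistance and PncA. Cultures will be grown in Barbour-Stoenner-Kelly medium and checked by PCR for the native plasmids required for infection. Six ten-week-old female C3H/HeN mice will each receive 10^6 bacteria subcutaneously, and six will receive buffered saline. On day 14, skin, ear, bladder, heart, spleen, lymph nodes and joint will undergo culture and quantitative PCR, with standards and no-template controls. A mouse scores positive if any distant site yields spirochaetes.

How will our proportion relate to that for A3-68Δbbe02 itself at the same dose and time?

Your endpoint asks only whether live spirochaetes reach at least one distant site, so any difference between the strains has to be judged against that low threshold. Maintaining the shuttle plasmid and making GFP could slow growth or reduce tissue loads somewhat. To turn a mouse negative, though, that burden would have to prevent recovery from every distant tissue. Your dose of 10^6 is roughly a hundred to a thousand times a typical infectious needle dose, C3H/HeN mice are highly susceptible, and dissemination is normally established by two weeks. Culture can also recover very few organisms. Even a severalfold reduction in load would probably leave the score unchanged, although it might show in qPCR or at a later-colonised site such as the ear.

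Loss of an essential native plasmid during transformation, such as lp25 or lp28-1, could have a much larger effect, but your PCR check addresses that. The reporter itself might also be lost from some bacteria in the mice, since native pncA on lp25 makes the shuttle copy redundant. That would matter for counting fluorescent cells, but culture without gentamicin and qPCR against a chromosomal target detect the bacteria either way.

I would expect your proportion to match that of A3-68Δbbe02 itself, with all or nearly all inoculated mice positive, most likely six of six, and the saline controls negative. Just make sure the skin you count as distant comes from well away from the injection site. Because this dose puts the endpoint near its ceiling, the result should represent the parent's frequency of dissemination under these conditions, without establishing equal tissue burdens or equal infectivity at low doses.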